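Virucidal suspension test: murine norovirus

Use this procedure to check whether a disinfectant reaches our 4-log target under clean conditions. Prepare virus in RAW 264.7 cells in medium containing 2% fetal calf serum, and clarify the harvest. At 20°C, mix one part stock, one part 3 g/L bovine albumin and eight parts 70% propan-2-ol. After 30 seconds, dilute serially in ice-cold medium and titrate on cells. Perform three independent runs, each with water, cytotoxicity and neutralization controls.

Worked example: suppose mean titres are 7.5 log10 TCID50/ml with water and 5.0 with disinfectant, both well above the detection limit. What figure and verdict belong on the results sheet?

The reduction is the water-control titre minus the disinfectant titre: 7.5 − 5.0 = 2.5 log10. This is about a 300-fold drop, leaving roughly 0.3% of the infectivity. Both titres are well above the detection limit, so report a measured value without a "greater than" sign. A pass would have required 3.5 log10 TCID50/ml or less.

Protein can protect viruses from disinfectants, so consider whether serum from the stock could explain the shortfall. The stock is diluted tenfold in the mixture, leaving 0.2% serum, or roughly 0.08 g/L protein. That is about a quarter of the 0.3 g/L albumin added deliberately to represent clean conditions. To change the verdict, this small addition would have to increase survival about 30-fold in a large excess of alcohol, which is implausible whatever the serum's source.

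The result also fits the biology. Murine norovirus has no envelope, and propan-2-ol is generally less effective against it than ethanol at short contact times. The final alcohol concentration is 56%, a normal consequence of testing eight parts product in ten.

With the cytotoxicity and neutralization controls acceptable in all three runs, enter on the results sheet: **Mean reduction 2.5 log10. Fail: 70% propan-2-ol (56% in the test) does not meet the 4-log target against murine norovirus in 30 seconds at 20°C under clean conditions.**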